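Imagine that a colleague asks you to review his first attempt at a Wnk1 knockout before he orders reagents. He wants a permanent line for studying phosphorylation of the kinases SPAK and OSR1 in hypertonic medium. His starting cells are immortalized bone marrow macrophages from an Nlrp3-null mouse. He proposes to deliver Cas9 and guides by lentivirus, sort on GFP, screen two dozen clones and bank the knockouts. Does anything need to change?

His routine approach is right. The first thing to check in a Wnk1 project with these macrophages is the parent, since editing and cloning do not produce null lines when NLRP3, ASC and caspase-1 are all functional. His cells come from an Nlrp3-null mouse, so the pathway on which that problem depends is already broken. His phosphorylation assay does not need an inflammasome either, which leaves no reason to obtain floxed mice or arrange Cre-mediated deletion.

He can carry out the work as follows.

1. He should put Wnk1 exon 1 guides into a Cas9 and GFP vector such as lentiCRISPRv2GFP, and prepare a nontargeting control in the same backbone.
2. He should transduce the Nlrp3-null cells and sort those expressing GFP.
3. He should plate single cells in enough wells to allow for those that never grow. His target of two dozen clones lies within the usual range of 18–36. With about a fifth being null, he can anticipate four or five.
4. He should sequence across the cut site and shortlist clones with disruptive changes in every allele. Some wild-type and heterozygous clones are normal in such a screen.
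5. He should confirm loss of the protein, running parental lysate on the same blot. WNK1 is large, and a 4–20% gradient gel transferred for 16 hours at 20 V and 4 °C handles it well.
6. He should freeze several independent nulls, together with control clones from the same parent. Comparing these in hypertonic medium keeps the Nlrp3 background constant and guards against the quirks of a single clone.

The finished lines will lack both NLRP3 and WNK1, and his records should describe them that way. Approve the proposal and tell him to order the reagents.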